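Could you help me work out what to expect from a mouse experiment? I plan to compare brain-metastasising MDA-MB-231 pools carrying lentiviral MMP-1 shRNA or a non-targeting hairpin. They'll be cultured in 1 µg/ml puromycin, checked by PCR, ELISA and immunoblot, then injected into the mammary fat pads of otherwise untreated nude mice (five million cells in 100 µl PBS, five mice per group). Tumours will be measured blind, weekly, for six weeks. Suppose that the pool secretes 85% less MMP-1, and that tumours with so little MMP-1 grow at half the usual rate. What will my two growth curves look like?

You should see two rising curves that start close together and separate steadily, with the MMP-1 knockdown tumours clearly smaller by weeks four to six. They will keep growing, but more slowly than the controls.

Both groups receive the same number of cells, and early measurements of small nodules are imprecise, so expect overlap for the first two weeks or so. The final gap depends on the shape of growth. As a rough illustration, suppose both groups measure 50 mm³ at week one and the controls reach 800 mm³ at week six. With exponential growth, that is four doublings for the controls and two for the knockdown tumours, which would reach about 200 mm³. If growth is closer to linear, halving the rate gives about 425 mm³. Knockdown tumours around a quarter to a half of the control volume are therefore a reasonable expectation.

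Because the mice receive no puromycin, you might wonder whether weakly silenced cells in the pool could take over and close the gap. The hairpin is integrated and inherited, however, and such constructs usually remain active over six weeks. An 85% reduction also means that cells secreting normal amounts can make up no more than about 15% of the pool. Even if 10% escaped completely and grew at the control rate, the exponential example would end at about 260 mm³ instead of 200 mm³, still far below 800 mm³. Their real advantage would probably be smaller, since secreted MMP-1 also benefits neighbouring cells.

With five mice per group, individual tumours will vary noticeably and the error bars will widen with time, but a difference this large should be visible. Plot each mouse alongside the group means, and compare growth rates using log volumes in a model that accounts for repeated measurements.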